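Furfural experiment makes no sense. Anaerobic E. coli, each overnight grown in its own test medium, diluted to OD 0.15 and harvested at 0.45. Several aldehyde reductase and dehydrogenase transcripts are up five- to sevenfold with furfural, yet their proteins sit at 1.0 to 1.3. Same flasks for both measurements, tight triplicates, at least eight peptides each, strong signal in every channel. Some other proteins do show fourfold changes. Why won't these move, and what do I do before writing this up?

My best bet is that your controls inherited these proteins. Untreated anaerobic overnights can accumulate acetaldehyde and induce aldehyde detoxification genes, while treated ones clear their furfural and relax. mRNA turns over in minutes, but after only 1.6 doublings, a third of your biomass is inherited, potentially masking induction. Your fourfold changes argue against general ratio compression.

To check, measure these proteins in both overnights, expecting more in the control. Then repeat with precultures kept exponential for about eight doublings before adding furfural. Protein ratios should approach the mRNA ratios.

Meanwhile, reanalyse using only unique, low-interference peptides, and check that RNA reads cover each coding sequence on the sense strand. Run RT-qPCR and label-free targeted MS on leftover material for three targets and a fourfold control.

If the gap survives dilution, sample at OD 0.2, 0.3 and 0.45 to exclude a late RNA burst. A chloramphenicol chase tests degradation, and ribosome profiling tests translation. You can publish without those two by reporting transcript induction with little protein change, stating the doublings and naming carryover as plausible unless excluded.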